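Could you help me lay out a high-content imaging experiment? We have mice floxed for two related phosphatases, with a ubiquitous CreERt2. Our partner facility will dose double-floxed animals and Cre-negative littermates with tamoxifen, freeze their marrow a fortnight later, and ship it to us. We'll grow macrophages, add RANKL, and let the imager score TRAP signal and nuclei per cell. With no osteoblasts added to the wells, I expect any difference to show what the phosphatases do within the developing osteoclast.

The most useful change is to the shipment. Ask also for marrow from Cre-positive and Cre-negative double-floxed mice that have never had tamoxifen. Macrophages from a body-wide knockout can overproduce osteoclasts although the same deletion, made after isolation, has no detectable effect. Leaving out osteoblasts and automating the scoring won't tell you whether that applies to your phosphatases.

1. Have all the marrow frozen and thawed in the same way, with each donor kept separate.
2. Start it on non-treated dishes in alpha-MEM, 15% fetal bovine serum, 1x GlutaMAX, 1x penicillin-streptomycin and 30 ng/mL M-CSF. Never withdraw the M-CSF.
3. After three days, move the cells to six-well plates for another three.
4. Divide each undosed donor's cells between 300 nM 4-hydroxytamoxifen and vehicle. Treat for three days, then rest them for three in fresh medium. Carry the dosed donors' cells for the same total time.
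5. Check both genes by genomic qPCR or both proteins by immunoblot. A surviving paralogue could cover for the missing one.
6. Put 2,000 cells into each well of 96-well imaging plates with 50 ng/mL RANKL. Spread all groups across every plate, include wells without RANKL, and feed at three-day intervals.
7. Image between days 10 and 14 using one set of segmentation settings, and assay the medium for secreted TRAP. For resorption, read separate hydroxyapatite plates at day seven.
8. Within each deletion route, compare Cre-positive cells with Cre-negative cells handled identically.

A phenotype shared by both routes supports the intrinsic role you expect. If it appears only in marrow from dosed mice, report that no role was detectable from macrophages onward. Earlier progenitors would remain a possible site of action, so try mixed marrow chimeras or an early-acting, lineage-restricted Cre next. If the facility can send only dosed marrow, run your imaging and present any difference as a change in its capacity to form osteoclasts.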